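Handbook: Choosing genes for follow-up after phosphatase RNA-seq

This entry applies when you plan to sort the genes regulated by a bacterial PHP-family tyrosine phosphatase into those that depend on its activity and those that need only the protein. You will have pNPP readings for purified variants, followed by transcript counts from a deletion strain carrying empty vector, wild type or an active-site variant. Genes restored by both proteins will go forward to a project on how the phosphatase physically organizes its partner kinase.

1. Qualify the variant on the kinase before preparing RNA. Every gene assignment depends on its being inactive, and pNPP cannot establish that. Php1 H64A fails on pNPP but dephosphorylates its partner in vitro, so a similar variant could fill your follow-up list with genes that depend on catalysis.

2. Combine 5 µg of each of several variants with 5 µg of phosphorylated kinase in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2. Incubate for two hours at 37°C. Establish beforehand that wild type works in this mixture, because unsuitable pH or metal can silence a normal enzyme.

3. Include wild-type and enzyme-free reactions, which show what removal and retention look like.

4. Blot for phosphotyrosine and total kinase, and take their ratio to correct for loading. Divide by the enzyme-free ratio to obtain the share of phosphate left.

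5. Drop every variant that removes phosphate, and build the sequencing strain with one whose share stays close to one.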